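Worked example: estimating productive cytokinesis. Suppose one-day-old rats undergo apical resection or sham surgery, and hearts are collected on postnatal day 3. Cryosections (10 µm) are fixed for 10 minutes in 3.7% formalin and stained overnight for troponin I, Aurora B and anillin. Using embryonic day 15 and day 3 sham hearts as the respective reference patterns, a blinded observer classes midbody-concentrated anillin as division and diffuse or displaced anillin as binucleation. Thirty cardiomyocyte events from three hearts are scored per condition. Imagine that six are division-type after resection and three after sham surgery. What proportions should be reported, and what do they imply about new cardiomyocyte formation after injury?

The arithmetic is simple, so the work lies in deciding what each scored event represents. Your references differ in age, which could affect staining brightness or background. However, you are scoring the position of anillin, which reflects how the furrow is organised, and both experimental groups are the same age. Age is unlikely to create a difference between them.

Brief formalin fixation can mask some epitopes, while freezing and any detergent can disturb structure or extract soluble protein. None should selectively move anillin into a midbody in resected hearts. Overnight staining can raise background in damaged tissue, but that would rarely mimic an organised structure containing both anillin and Aurora B.

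Sectioning and cell identification matter more. A 10 µm slice is comparable to the width of a neonatal myocyte and shorter than a dividing one, so it can exclude the midbody or hide its asymmetry. Troponin I marks myofibrils, which disassemble during division, and does not outline the cell. Resection also brings in proliferating non-myocytes, whose normal midbodies can be assigned to adjacent myocytes. Just three such errors would produce your entire difference, and blinding would not prevent them. Confocal stacks with a membrane marker would help, with scoring restricted to late cytokinesis so that an early furrow is not mistaken for a failed one.

Report 6/30, or 20%, after resection and 3/30, or 10%, after sham, as division-type fractions of scored events. Rough 95% intervals are 10–37% and 3–26%, even before allowing for clustering within hearts. Most events in both groups therefore look like binucleation, and the apparent doubling neither establishes nor excludes an increase in division. These fractions also do not measure how many new cardiomyocytes form, which requires the frequency of events per cardiomyocyte and confirmation by cell counts or clonal tracing.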